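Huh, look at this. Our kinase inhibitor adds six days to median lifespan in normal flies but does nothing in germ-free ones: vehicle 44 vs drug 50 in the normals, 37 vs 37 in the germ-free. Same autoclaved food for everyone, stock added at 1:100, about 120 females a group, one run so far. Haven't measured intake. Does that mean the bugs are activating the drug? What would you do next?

Not yet. Activation is possible, but your germ-free controls die seven days early, whereas on good food they usually live about as long as conventional flies or longer. Something else may be capping their lifespan and hiding the benefit.

I'd check these in order:

- The solvent could be harming them. If it's DMSO, germ-free flies can die at levels that normal flies tolerate. Your 1:100 addition means 1%, which is high for lifelong exposure, though the toxic threshold is uncertain. Compare no solvent, 1% and 0.1 to 0.2%. Pick a level where survival matches no solvent and use it for every group, with a stronger stock for the drug.
- Autoclaving may have depleted vitamins that microbes replace in the normal flies. If germ-free flies still die early without solvent, add filter-sterilized B vitamins or more yeast.
- They may be getting a different dose. Measure 24-hour intake by dye excretion in all four groups this week, which also shows whether the drug makes normal flies eat less and so mimics dietary restriction.

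Then repeat with an independent cohort, adding germ-free flies recolonized with your normal microbiota to control for the bleaching. Give each microbial condition its own vehicle and solvent-free controls, since adding bacteria back doesn't guarantee solvent tolerance. Test the drug by microbiota interaction directly, accounting for vial.

If healthy germ-free flies still don't respond and recolonized ones do, incubate the drug with the bacteria, look for conversion by LC-MS, and feed the sterile filtrate to germ-free flies alongside a drug-free filtrate. Plate aged normal flies too, since the drug could simply be suppressing late-life bacterial overgrowth.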